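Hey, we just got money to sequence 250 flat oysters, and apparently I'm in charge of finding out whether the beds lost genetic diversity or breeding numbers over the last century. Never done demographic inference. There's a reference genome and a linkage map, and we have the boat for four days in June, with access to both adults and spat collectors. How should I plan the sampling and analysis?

I'd sequence mostly adults at about 15x and estimate recent effective size with GONE, using your linkage map.

- Take about 180 adults across three beds, plus 70 spat from one settlement cohort. Spread collections within beds, record size and location, and keep a day for bad weather.
- Check collectors beforehand, since June may precede settlement. Preserve tissue in 95% ethanol and collect spares.
- Check population structure and restocking history, and mask inversions, as these can mimic declines.
- Estimate current breeder numbers from spat with COLONY, keeping siblings in.
- Compare heterozygosity and runs of homozygosity among beds.

A century is only a few dozen generations at most, so dating will be rough, and large populations may show little signal. Ask museums for old specimens, the most direct test of lost diversity.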